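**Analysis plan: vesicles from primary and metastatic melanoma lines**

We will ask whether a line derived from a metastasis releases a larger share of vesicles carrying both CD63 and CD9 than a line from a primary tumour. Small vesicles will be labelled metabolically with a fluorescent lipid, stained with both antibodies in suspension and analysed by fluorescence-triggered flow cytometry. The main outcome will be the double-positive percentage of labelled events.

Each tube will contain 1 × 10^7 labelled vesicles in 100 µL, with anti-CD63 at 10 µg/mL and anti-CD9 at 2.5 µg/mL. For certain melanoma vesicles and at least one clone, 25 µL reduces CD63 positivity roughly fourfold while sparing CD9, which would hide double positives. Doubling anti-CD63 gives no significant rescue, so apparent saturation will not count as validation. Any reduction in volume will require matching percentages at 25 and 100 µL for each antibody and line, at fixed input and antibody concentration. The primary analysis will use the 100 µL data.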